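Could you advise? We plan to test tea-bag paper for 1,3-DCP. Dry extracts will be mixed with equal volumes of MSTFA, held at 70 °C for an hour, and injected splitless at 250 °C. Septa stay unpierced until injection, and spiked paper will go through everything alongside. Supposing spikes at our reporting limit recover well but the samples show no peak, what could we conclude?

Reply: Evaporation of the volatile derivative is the obvious concern, but your intact septa cover that.

Strong heat with a volatile reagent does bring to mind processes that give less when pushed, like polymers that soften at lower temperatures when given surplus crosslinker. When silylation happens inside the inlet, 200–250 °C probably drives MSTFA out too soon, and about 100 °C can work better. That varies between labs, so check it with a scan if you ever switch to co-injection.

Such a loss needs an unfinished reaction, though. Yours is completed during the hour in the vial, and the inlet only has to vaporize the product. Extracts derivatized this way don't need a cool inlet. Run at 250 °C as planned, and if the result is as you suppose, report that extractable 1,3-DCP is below your reporting limit.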